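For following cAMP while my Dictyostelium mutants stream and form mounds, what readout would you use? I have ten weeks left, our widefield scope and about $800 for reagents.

I'd use Flamindo2, a genetically encoded cytosolic cAMP sensor that has been used to follow Dictyostelium waves through streaming and mound formation. It needs only a YFP or GFP filter set, and it dims when cAMP rises. Check the Dicty Stock Center and NBRP Nenkin for a Dictyostelium expression version, since the mammalian plasmid would need recloning. Plasmid, selection antibiotic and dishes should fit within $800.

Request it now, checking that its marker is compatible with your mutants. Allow two weeks for delivery and two to three for electroporation and selection, typically with 10 to 20 µg/ml G418. That leaves about five for imaging. Transform the parent alongside, and choose moderately bright lines whose timing and mounds match the same strain without the sensor, since a sensor that is harmless in the parent might still disturb a mutant.

Wash log-phase cells and plate at about 5 × 10^5 per cm² on thin non-nutrient agar at 22°C. From about four hours of starvation, image at 10x every 20 to 30 seconds with low light, keeping the dish humid. Growing cells overnight in low-fluorescence medium helps, because HL5 gives a strong background. Compare period, wave speed and onset time across three independent days. Expect periods of around six minutes, shortening as mounds form. Amplitude is less trustworthy because mound thickness changes brightness.

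While you wait, record dark-field movies and subtract successive frames. The cell shape changes reveal wave timing almost for free, and this is also your fallback if transformation stalls, although it can't distinguish defective signalling from defective movement. If you need absolute cAMP amounts, use an ELISA at a few time points, but one kit could take half your budget.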